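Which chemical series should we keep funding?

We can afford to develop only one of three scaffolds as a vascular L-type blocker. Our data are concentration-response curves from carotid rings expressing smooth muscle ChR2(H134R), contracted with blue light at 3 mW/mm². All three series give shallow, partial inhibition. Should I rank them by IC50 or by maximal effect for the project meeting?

Neither ranking is safe yet. At that brightness, even complete L-type block may leave most of the contraction standing, apparently because calcium enters through ChR2. You could discard an excellent scaffold. Prolonged bright light also alkalinizes the cells.

The bypass is inferred from drug responses, but you can test its consequence directly. Record seven-minute plateaus from 0.01 to 7 mW/mm², measured at the ring, with plenty of points under 0.2. Do this with and without 1 µM nifedipine, which should almost erase a KCl contraction. Fit each curve to T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 its half-maximal value and s the slope. Find the highest irradiance at which 1 − T(blocked)/T(control) is still at least 0.95.

Rerun your compounds below that level on fresh rings, with nifedipine beside them. Verify stable cell pH if you exceed 0.1 mW/mm². Then rank the new IC50 values, and confirm the leaders by patch clamp before committing money, since other targets can also reduce force.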